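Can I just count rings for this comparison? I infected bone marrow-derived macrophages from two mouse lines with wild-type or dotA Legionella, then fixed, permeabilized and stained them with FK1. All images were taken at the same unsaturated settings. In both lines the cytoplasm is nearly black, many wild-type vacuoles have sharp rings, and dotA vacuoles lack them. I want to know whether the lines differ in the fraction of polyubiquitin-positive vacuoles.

Yes, count them. Counting misleads when FK1 stains the cytosol brightly enough to hide rings, and the remedy then is to stain vacuoles isolated from a postnuclear supernatant. Your cytoplasm is dark and your controls separate in both lines, so intact cells will do.

Score at least 100 vacuoles per replicate against a threshold set from dotA. Roughly 65–80% of wild-type vacuoles are normally positive in these macrophages. Labs disagree about masking in U937 cells, and it is unconfirmed in Drosophila Kc167, so recheck both controls if you change hosts.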